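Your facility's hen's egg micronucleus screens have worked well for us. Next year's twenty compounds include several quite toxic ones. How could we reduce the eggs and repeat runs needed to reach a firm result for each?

The biggest saving should come from placing the doses better before each main run, since toxic compounds tend to need repeating when the top groups die or the doses miss the narrow useful window. A few more eggs early on can save a whole study.

I'd start with solubility and any existing cytotoxicity data, then find the range in two stages. Use two or three eggs per dose at half-log spacing, followed by about six at each of three doses around the point where deaths begin. Keep the supplier, vehicle and day 8 to day 11 exposure the same as in the main study. Compounds showing no toxicity can skip the second stage.

For steep curves, use four or five main study doses about 1.3 to 1.5 times apart, so that losing the highest still leaves three valid groups. Aim for 50 to 70% survival at the top, and allocate eggs by expected losses: about eight for controls and low doses, twelve at 70% survival and sixteen at 50%.

Where a compound is strongly toxic below 1 mg per egg with no rise in micronuclei, make its next run a single day 9 dose, still sampled on day 11. Older embryos may tolerate enough to reveal a missed genotoxin, but the gain isn't assured, so find the range again first. Keep day 8 as the starting schedule, and skip split dosing over days 8 to 10, which can raise the total without improving detection.

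Running three or four compounds together with the same vehicle and schedule lets them share concurrent controls. Twenty compounds in fours need five control sets instead of twenty, saving about 240 eggs at eight per control group. A failed control would then affect four compounds, so I'd put a few of those eggs back into the solvent group. Make spare smears from every survivor too, because scoring more cells can settle a borderline count without new eggs.

Finally, we should agree beforehand that clear positives stop, which negatives need confirmation, and that equivocal results get one narrowly spaced repeat before moving to another assay. I'd put two of the toxic compounds in the first batch, so that we can adjust the plan early.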